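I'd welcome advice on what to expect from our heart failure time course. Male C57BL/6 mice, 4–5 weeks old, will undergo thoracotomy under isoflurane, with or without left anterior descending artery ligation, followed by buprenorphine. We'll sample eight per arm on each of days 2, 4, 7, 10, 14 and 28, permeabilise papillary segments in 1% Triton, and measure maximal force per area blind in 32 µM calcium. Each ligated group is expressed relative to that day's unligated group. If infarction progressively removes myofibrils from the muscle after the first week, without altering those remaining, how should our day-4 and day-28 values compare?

If this study missed a real loss despite healthy-looking shams, I would look first at the division by area. Should a segment shrink exactly in proportion to its lost myofibrils, force per area would stay normal. That requires almost complete collapse of the vacated space, however, whereas injured myocardium generally retains non-contractile material and gains collagen, which Triton does not remove. Shrinkage could soften the decline but is unlikely to erase it.

Dissection is another step the shams cannot check, since choosing only healthy-looking tissue would favour segments that kept their myofibrils. To hide the effect, this selection would have to be consistent, and taking the same papillary muscle and region each time largely prevents it. Growth and surgical recovery also change the baseline in such young mice, but your same-day shams share both.

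Under your assumption, expect a ligated-to-sham ratio near 1 on day 4 and a lower one on day 28, with the decline emerging after day 7. Because 32 µM calcium is essentially saturating, the ratio should track the myofibrillar fraction of the cross-section. As a rough illustration, a 25% fall in that fraction would give about 0.75.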